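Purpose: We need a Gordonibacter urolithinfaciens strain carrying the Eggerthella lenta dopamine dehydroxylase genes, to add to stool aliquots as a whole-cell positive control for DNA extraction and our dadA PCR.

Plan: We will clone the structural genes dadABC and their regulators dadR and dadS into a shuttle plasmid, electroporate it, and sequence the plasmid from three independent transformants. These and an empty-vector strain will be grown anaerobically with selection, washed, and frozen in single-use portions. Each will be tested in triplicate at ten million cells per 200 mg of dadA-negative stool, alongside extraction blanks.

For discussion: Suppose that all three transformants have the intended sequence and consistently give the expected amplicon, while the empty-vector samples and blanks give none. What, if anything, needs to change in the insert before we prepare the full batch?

The job of this strain is to carry the dadA target inside a cell that our extraction has to break open. That requires a suitable cell envelope and intact primer sites, so we should judge the insert by whether its DNA is recovered and amplified from stool.

We might worry that dadABC with dadR and dadS will not produce a working dehydroxylase. The enzyme needs a molybdenum cofactor and proper assembly, and a new host may not supply everything required. That would matter if we wanted to measure dopamine conversion, but PCR detects the gene whether or not it is expressed. Adding accessory genes or a stronger promoter would buy us nothing here.

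Gordonibacter has related catechol dehydroxylases of its own, so our primers could in principle be amplifying a host gene. The negative empty-vector samples rule that out under our conditions, along with a signal from the vector backbone or the stool. The clean blanks also argue against reagent contamination. Rearrangement during cloning is excluded by the sequences of three independent transformants.

The insert could burden the cells and encourage plasmid loss, but we grow them under selection, and they need no further growth once frozen. Our test also used washed, frozen portions in stool, so the consistent amplicons show that enough target survives the handling we actually intend. Leftover electroporation DNA is an unlikely source after colony isolation, regrowth and washing. Removing the regulators would mean validating a new construct to fix a problem we have not seen.

Finally, plasmid copy number and recovery may differ from those of a chromosomal gene in E. lenta. That would matter for converting signal into cell counts, but we are asking for a positive control, and a close relative with a similar envelope suits that purpose well.

We can be confident that nothing in the insert needs to change. We should take one of the verified transformants and prepare the full batch as planned.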